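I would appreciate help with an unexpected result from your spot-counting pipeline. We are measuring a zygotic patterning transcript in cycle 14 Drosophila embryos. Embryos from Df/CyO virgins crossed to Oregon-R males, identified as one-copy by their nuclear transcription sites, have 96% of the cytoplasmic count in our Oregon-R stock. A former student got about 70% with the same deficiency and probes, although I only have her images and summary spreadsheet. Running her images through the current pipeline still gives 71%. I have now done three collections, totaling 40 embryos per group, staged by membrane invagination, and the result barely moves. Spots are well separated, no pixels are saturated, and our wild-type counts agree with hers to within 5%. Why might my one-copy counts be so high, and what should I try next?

My best bet is cross direction. Your mothers carry the deficiency, and hers may not have. In order, I would consider:

1. Maternal genotype raises output, through background, the balancer or a deleted regulator, making Oregon-R the wrong control. Even for a zygotic gene, altered eggs can make partial compensation look complete, though not every deficiency will do this.
2. The stock has changed, gaining a modifier or losing the deficiency. Check that half the embryos score as one-copy, and confirm by genomic qPCR.
3. She sampled earlier, before compensation developed. Restage her images.

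Run reciprocal crosses together, comparing one-copy embryos with Oregon-R and their two-copy siblings. A maternal effect predicts about 70% with deficiency fathers and Oregon-R mothers. Use that cross for your estimate, and report both. First, though, count the CyO siblings on your existing slides: about 135% of Oregon-R would restore her ratio. Normal counts would not exclude a maternal effect, which need not scale both classes equally. If both crosses stay near 96% of siblings, obtain a fresh deficiency stock.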